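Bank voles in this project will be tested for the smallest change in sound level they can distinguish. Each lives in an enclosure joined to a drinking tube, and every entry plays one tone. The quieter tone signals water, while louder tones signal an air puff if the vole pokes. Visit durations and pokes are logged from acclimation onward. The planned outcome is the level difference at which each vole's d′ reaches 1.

Before scoring, we will inspect acclimation durations for a distinct peak of momentary, pokeless visits. These are probably not drinking attempts, and counting them as withholding would add false alarms, reduce d′ and exaggerate thresholds. If that peak exists, a single cutoff will be placed just past it, where shorter visits almost never contain pokes. All shorter visits will be omitted, regardless of tone or response, while longer pokeless visits remain. Thresholds from the complete and trimmed records will appear side by side, since some hurried departures may be real avoidance of the louder tone.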